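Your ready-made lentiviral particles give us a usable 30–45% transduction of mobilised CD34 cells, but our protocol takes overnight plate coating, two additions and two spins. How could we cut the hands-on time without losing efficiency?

I'd try a single addition with a soluble enhancer, dropping the coating and both spins. Prestimulate for 24 hours in serum-free medium with SCF, FLT3 ligand and TPO at 100 ng/mL each. Then add your combined vector dose to cells at 1 to 2 million per mL, with LentiBOOST at 0.5 to 1 mg/mL, and wash after 16 to 24 hours. Adding 10 µM prostaglandin E2 two hours before the vector often helps further.

Compare this with your current protocol on the same donor, checking viability and expression after five to seven days, plus colony formation and vector copy number before switching. You could include a well with methylcellulose instead of LentiBOOST, at a final viscosity of about 3 centipoise. Slightly thicker medium may raise transduction cheaply, though it's unproven in mobilised cells.

If efficiency falls short, restore one spin. If you still need RetroNectin, coat for two hours at room temperature or buy precoated dishes.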